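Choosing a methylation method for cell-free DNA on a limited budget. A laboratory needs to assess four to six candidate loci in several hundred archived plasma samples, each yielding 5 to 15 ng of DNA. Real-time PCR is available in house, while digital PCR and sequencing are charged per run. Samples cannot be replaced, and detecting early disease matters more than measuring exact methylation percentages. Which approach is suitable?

Multiplex, probe-based methylation-specific qPCR (MethyLight) on bisulfite-converted DNA is the best fit. It detects rare methylated molecules and runs in house. The main constraint is template: 5 to 15 ng is about 1,500 to 4,500 genome copies, and conversion may lose half or more, so splitting it among singleplex assays would miss early disease.

1. Design amplicons of 60 to 100 bp, and drop loci that are methylated in leukocytes or healthy plasma.
2. Combine the loci into one or two reactions, each with a CpG-free reference such as ACTB.
3. Validate on expendable plasma DNA spiked with 3 to 100 fragmented methylated copies, comparing multiplex with singleplex performance.
4. Convert each extract with a low-input kit, elute in 10 to 20 µL, and load most of it.
5. Fix cutoffs using age-matched controls, then run cases and controls together, blinded. Report samples with poor reference signal as invalid.

If multiplexing proves troublesome, preamplify all loci together for 10 to 15 cycles and then run singleplex assays. This also leaves material for repeats, but requires strict contamination control.

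If a key locus drops out at low copy numbers, consider a second assay on another part of its island and the opposite strand, counting either as positive, since it samples different molecules. The gain in plasma is uncertain, so weigh added detections against added false positives in expendable patient and control samples.

Digital PCR is worth paying for when low background methylation makes the cutoff hard to set, and targeted sequencing when the panel grows to dozens of loci. Whichever is used, pilot the whole workflow before thawing the archive, since conversion cannot be undone.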